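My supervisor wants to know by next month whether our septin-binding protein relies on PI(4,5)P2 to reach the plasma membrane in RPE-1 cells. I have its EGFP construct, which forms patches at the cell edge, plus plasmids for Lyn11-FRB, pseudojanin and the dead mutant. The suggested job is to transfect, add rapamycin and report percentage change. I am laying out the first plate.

Percentage change assumes that the starting cell is normal. Yet Lyn11-FRB can lower membrane localization by itself, and it would be in my dead-enzyme wells too. I would call both diminished baselines 100% and never notice. That concern rests on a single protein, but a few wells will test mine.

So plate one gets no rapamycin. It gets protein alone, protein plus anchor, the full set, and free EGFP, with equal DNA, expression and imaging time. From mean membrane (M) and cytosolic (C) intensities I'll compute L = 100 × M/(M + C), compare it directly between wells, and see whether the patches survive.

If the anchor pushes L toward EGFP, I'll titrate it down, checking that localization returns and that rapamycin still releases a lipid reporter in another well.

Any weak acute response gets an anchor-free follow-up, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and protein alone. A drop unique to active enzyme would support dependence without proving direct binding.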